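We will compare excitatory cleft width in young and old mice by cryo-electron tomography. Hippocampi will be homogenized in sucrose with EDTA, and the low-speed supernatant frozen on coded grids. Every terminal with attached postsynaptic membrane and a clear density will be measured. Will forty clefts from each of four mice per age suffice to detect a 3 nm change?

Reviewer's comment: Observer bias is the usual objection, but the coded grids answer it. My concern is that your count treats fragments broken in different ways as one population. Surfaces can stay joined after breakage without keeping their spacing, so an average may partly record how the sample broke.

Here, some postsynaptic membranes will be sealed compartments and others open patches. If old tissue yields more patches, you could report widening with age where there is none, however many mice you add.

Limited rat evidence puts open-patch clefts near 40 nm, about 30% above the intact 31 nm, even with a well-preserved density. Sealed terminals stay near 32 nm. Should mice behave similarly, a shift from 30% to 70% open would supply your entire effect. Please run a pilot, tracing each postsynaptic membrane before measuring and estimating the open-minus-sealed difference per mouse. Check sealed terminals against intact synapses and, if they agree, base your sample size on sealed terminals alone.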